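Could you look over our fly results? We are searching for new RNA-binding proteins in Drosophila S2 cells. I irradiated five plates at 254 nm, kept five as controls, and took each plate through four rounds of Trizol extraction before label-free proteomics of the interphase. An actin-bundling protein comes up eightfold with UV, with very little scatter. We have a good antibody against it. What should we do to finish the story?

Your control plates never shared a tube with your irradiated plates. Crosslinked complexes increase the recovery of uncrosslinked protein at the interphase, so even a tight eightfold enrichment could be carryover. Four extractions do not rule that out. Call the protein a UV-enriched candidate for now.

Grow SILAC light and heavy cells, irradiate one population, and combine equal amounts before adding Trizol. Free protein from both will then be carried equally. Recover complexes by lithium chloride-isopropanol precipitation, and compute bound over free as (irradiated − control)/(2 × control). Be wary if this is below 1, or if your protein is scarce beside established binders.

Then use your antibody on equal aliquots, with and without RNase, taken before any protease. Include unirradiated material, a known fly binder and tubulin, and stain for RNA to verify digestion. The known binder matters because experience comes mostly from human cells. Claim binding only if removing RNA strengthens the normal-sized band. If it does not, binding is unproven and you need an independent in-cell assay.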